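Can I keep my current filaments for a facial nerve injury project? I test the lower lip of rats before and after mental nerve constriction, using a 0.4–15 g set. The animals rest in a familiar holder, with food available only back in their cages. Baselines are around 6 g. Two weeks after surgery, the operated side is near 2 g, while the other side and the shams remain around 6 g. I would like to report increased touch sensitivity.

Yes, keep them and report it. Filaments up to 40 g are needed when rats eat from your fingers during chin testing, because thresholds then average about 16–32 g. In that setting, the uninjured threshold can also climb and mimic hypersensitivity opposite it.

Your rats are not eating during testing, and their baselines sit comfortably inside your range. The operated side has also fallen from its own baseline while the other side and shams held steady. Run your usual comparison of groups over time and describe the drop as mechanical hypersensitivity.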